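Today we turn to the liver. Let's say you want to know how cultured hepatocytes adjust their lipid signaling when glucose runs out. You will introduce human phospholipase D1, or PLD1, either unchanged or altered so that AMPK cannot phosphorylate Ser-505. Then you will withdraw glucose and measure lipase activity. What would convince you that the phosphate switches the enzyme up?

You need an enzyme that still runs but no longer speeds up. You'll be tempted by alanine, and at most sites you should be, provided you check basal activity. At Ser-505, however, alanine is thought to leave PLD1 inactive, though that is little more than lab lore. An inactive enzyme fails to respond whatever the phosphate does.

Glutamine at this position preserves basal activity and blocks both AMPK phosphorylation and activation by glucose deprivation. So put S505Q into your hepatocytes, and trust a lost response only after its resting activity matches wild type at equal expression.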